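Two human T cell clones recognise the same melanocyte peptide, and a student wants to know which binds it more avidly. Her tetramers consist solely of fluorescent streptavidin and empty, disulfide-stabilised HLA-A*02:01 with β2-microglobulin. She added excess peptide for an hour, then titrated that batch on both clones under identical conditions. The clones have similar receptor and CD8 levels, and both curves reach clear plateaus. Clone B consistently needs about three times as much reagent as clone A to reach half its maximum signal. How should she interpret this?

Staining depends on the peptide-bearing sites a tetramer offers, whereas a titration's horizontal axis records all the tetramer added. Poor loading can therefore resemble weak recognition.

That confusion arises with empty H-2Dd bound to the chaperone TAPBPR. Peptide displaces it slowly, so one-hour preparations retain it through washing and have roughly 2.5-fold higher midpoints. They need tenfold excess peptide overnight at 4 °C and confirmation that the chaperone's gel band has disappeared. Here, a disulfide stabilises the empty groove, which accepts peptide readily. With no TAPBPR present, the ordinary derivation applies.

Let c be free tetramer concentration and θ the occupied fraction of cellular binding sites. In a simple equilibrium approximation, association balances dissociation, so kon × c × (1 − θ) = koff × θ. Writing K = koff/kon gives θ = c/(K + c). Background-subtracted fluorescence is then F = Fmax × c/(K + c), which is half-maximal at c = K.

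She should fit each curve and compare K values. Clone A has about threefold higher apparent avidity, although multivalent binding prevents reading this as single-receptor affinity.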